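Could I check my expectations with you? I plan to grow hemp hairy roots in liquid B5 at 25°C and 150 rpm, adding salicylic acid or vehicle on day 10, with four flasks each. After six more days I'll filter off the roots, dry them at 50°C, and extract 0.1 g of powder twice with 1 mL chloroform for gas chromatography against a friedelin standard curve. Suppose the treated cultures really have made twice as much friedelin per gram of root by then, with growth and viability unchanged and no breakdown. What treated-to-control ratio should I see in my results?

The main way your ratio could slip is if friedelin left the roots, since you discard the medium. To turn a true doubling into 1.5, the treated cultures would have to lose a quarter of their friedelin while the controls lost none. Friedelin is a very hydrophobic pentacyclic ketone with negligible water solubility, and plain B5 contains no oil, resin or cyclodextrin to draw it out. With viability unchanged, there is also little reason to expect extra shedding of debris. It should stay overwhelmingly in the tissue, and any equal fractional loss would cancel.

Incomplete extraction is the other thing to consider, but it would have to differ between groups. Friedelin is stable and involatile at 50°C, and 2 mL of chloroform can dissolve far more than 0.1 g of root is likely to contain. Two extractions may leave a little behind, but in about the same proportion for both.

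You should therefore see a treated-to-control ratio of about 2 in friedelin per gram dry weight, provided both peaks fall within your standard curve. Analysing the roots alone is appropriate here.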